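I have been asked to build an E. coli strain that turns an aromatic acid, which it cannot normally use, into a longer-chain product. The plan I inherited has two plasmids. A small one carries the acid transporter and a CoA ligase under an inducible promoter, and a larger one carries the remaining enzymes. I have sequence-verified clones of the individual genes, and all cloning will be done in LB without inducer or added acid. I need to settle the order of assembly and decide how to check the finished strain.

Above all, I will put an enzyme that consumes the thioester on the small plasmid, before or during the step that joins transporter and ligase. Building the pair first looks easier, but I might never recover it. Promoters leak, and yeast extract can supply traces of aromatic acids. The cells could therefore lock their CoA into a thioester they cannot use. The CoA pool is small, so even a trickle could drain it. A slow consumer may be enough to match that trickle, making the larger plasmid easier to obtain.

To apply this, I will go through every plasmid map, including temporary intermediates, and flag any that provides uptake and activation with no way to release CoA. I will count undefined medium ingredients as possible substrates.

The consumer must either free CoA directly or make a readily hydrolyzed thioester. Our next pathway enzymes are my first choice, provided E. coli supplies their cosubstrates. They can stay on the second plasmid too.

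If a version without the consumer keeps failing, I will redesign it instead of sequencing more colonies. Tighter repression and defined medium are sensible but untested fallbacks.

Once I have clones, I must confirm both activities, since losing either would also let cells survive. I will assay thioester formation. For uptake, I will compare growth with a transporter-free control over a range of acid concentrations, with and without inducer. Greater sensitivity to the acid would indicate transport, and sensitivity without inducer would reveal leak.

The evidence for this plan is qualitative and confined to benzoate, and CoA trapping is an inference. I cannot calculate how many colonies to pick or assume that other acids behave alike. I can test the explanation by plating the two-gene assembly on defined and rich media and comparing recovery of correct clones.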